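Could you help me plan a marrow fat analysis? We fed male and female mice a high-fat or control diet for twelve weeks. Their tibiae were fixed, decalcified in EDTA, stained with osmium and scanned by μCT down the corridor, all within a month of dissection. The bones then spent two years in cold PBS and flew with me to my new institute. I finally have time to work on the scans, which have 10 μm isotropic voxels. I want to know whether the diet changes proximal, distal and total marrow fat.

The standard analysis will suit your scans. Long storage and air travel are a concern when they come before imaging, because tibiae handled that way can split along the proximal shaft, lose marrow and appear falsely lean. Your images were made on site within a month, and nothing that happened to the bones afterwards can alter them.

1. Code the files so that you cannot tell diet or sex while working. Load each stack, make your usual check of image quality, and align the bone along its long axis.
2. Locate the proximal growth plate and the tibia-fibula junction. The proximal region runs between these landmarks, and the distal region lies below the junction.
3. Set the contrast so that the faint decalcified cortex is visible. Outline the marrow cavity at regular intervals, interpolate, and confirm that the contours follow the inner wall. This keeps stained fat on the outside of the bone out of the measurement.
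4. Choose one threshold that separates osmium from unstained tissue, and apply it within the cavity of every bone.
5. Multiply the number of voxels above threshold by the voxel volume, which in your scans is 0.000001 mm³. This gives the fat volume of each region.
6. Calculate fat percentage as 100 × fat volume / marrow volume. For the total, add the regional volumes before dividing, since averaging the percentages would ignore the regions' different sizes.
7. Decode the files and compare diets for each region, with diet, sex and their interaction in the model and the mouse as the experimental unit.
8. Report the differences with confidence intervals and sample sizes.

Keep bones with sparse proximal staining in the analysis. Fat can be naturally scarce there, particularly in control males, and you can read those low values as ordinary biology.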